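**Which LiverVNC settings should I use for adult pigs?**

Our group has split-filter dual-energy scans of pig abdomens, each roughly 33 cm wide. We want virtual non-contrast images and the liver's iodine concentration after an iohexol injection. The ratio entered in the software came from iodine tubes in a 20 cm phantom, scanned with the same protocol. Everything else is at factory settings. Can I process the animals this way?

**Best answer**

Yes. Keep that ratio and leave the iodine beam-hardening correction enabled.

These settings cause trouble when people borrow the application to measure calcium in a large body. The correction applies iodine's size dependence to a material whose ratio shifts less. With sequential 80/140 kV acquisition, where ratios can grow with diameter, that leaves calcium behind and loses around a fifth of its concentration. With a split filter, where ratios can shrink, it can send pixels to the top or bottom of the HU scale.

Your target is iodine, and your entry is a head-sized iodine ratio from the matching protocol. That is exactly what the software assumes, so its adjustment from 20 cm to a pig's abdomen is one you want. Disabling it would leave you analysing a large animal with a small object's ratio.

Load both energy datasets, run the standard liver decomposition, and place regions in the parenchyma away from large vessels. Report mean iodine concentration along with the delay after injection.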